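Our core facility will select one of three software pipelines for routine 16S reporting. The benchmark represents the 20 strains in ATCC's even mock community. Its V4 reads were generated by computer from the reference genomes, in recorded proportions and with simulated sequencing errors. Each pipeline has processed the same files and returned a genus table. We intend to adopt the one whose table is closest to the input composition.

A second, independent mock is needed when physical cells are extracted, because a particular cell product can miss its label under every kit. These reads were generated by computer, so no cells were involved and their true proportions are known. We will rank the pipelines directly, as intended. For each, we will calculate Bray-Curtis dissimilarity as half the sum of absolute differences between reported and input genus proportions, retaining unassigned reads as a category. The lowest score will win, and the conclusion will apply to software performance on this benchmark.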